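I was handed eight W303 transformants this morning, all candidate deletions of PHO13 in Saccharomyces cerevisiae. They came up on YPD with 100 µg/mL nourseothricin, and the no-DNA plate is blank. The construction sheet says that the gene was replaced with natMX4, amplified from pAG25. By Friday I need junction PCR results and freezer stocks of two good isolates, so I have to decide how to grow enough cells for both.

My inclination is to use selective overnight cultures. Is there any reason not to?

I know of one case where nourseothricin broth lets this species down, which is when the resistance comes from an integrated SAT1-flipper with FLP under the Candida albicans MAL2 promoter. Those cells grow poorly in selective liquid, probably because leaky FLP keeps removing the marker. I would expand them on YPD agar with 10 or 75 µg/mL of the drug and scrape off what I needed.

But the sheet says natMX4. That cassette has no recombinase and no FRT sites, so it cannot flip itself out. Ordinary broth will do, and my week looks like this.

1. Today I will streak all eight for single colonies on YPD with 100 µg/mL nourseothricin, with the parent alongside, and leave them for two days at 30 °C.
2. I will pick one colony of each into 5 mL of YPD with the same dose and shake the tubes overnight at 30 °C. The parent gets one tube with drug, to check the selection, and one without, to supply control DNA.
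3. In the morning I will mix 0.5 mL of each candidate with 0.5 mL of sterile 30% glycerol and put it at −80 °C.
4. I will pellet another 1.5 mL of each and extract genomic DNA.
5. I will amplify both junctions, pairing a marker primer with a primer outside the homology used for targeting. I will also run a reaction internal to PHO13, with the parent as its positive control.
6. I will keep two isolates that give both junction bands and lack the internal band.

If a tube stays clear, I will check the inoculum and then question that clone, since this marker gives me no reason to expect trouble in liquid.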